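A hasty reader, seeing no lipid pass between cells separated by a porous insert, concludes that the cells must touch. Yet unfiltered, cell-free medium from the donors can deliver the lipid. The insert possibly screens out the droplets or vesicles carrying it.

An unstained nematode larva invites a similar mistake. Its protein may be present beneath a cuticle too lightly digested to admit antibody, since strains, for unknown reasons, need different digestion times. Both tests can confuse failed delivery with biological absence.

**Worked case**

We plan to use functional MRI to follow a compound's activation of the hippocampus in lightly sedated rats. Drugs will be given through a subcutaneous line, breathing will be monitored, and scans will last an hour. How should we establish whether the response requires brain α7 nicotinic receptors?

Any blocker used here faces a selective boundary, and will understate its target's importance if held back. The blood–brain barrier stands where the insert and cuticle stood. Should it exclude the blocker, activation would persist and α7 would seem dispensable. This boundary must stay intact, so we need a molecule that crosses.

Methyllycaconitine, the conventional choice, may occupy only about 16% of mouse brain α7 receptors at 10 mg/kg, so its failure cannot exclude them. Results vary between laboratories, and rats need their own check. Select the blocker by measuring occupancy in about four separate rats per dose, under scanning conditions. Begin with NS-6740 at 3 and 10 mg/kg, the latter giving about 98% in mice. Use a nearly saturating dose, and confirm that it leaves the baseline signal unchanged.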